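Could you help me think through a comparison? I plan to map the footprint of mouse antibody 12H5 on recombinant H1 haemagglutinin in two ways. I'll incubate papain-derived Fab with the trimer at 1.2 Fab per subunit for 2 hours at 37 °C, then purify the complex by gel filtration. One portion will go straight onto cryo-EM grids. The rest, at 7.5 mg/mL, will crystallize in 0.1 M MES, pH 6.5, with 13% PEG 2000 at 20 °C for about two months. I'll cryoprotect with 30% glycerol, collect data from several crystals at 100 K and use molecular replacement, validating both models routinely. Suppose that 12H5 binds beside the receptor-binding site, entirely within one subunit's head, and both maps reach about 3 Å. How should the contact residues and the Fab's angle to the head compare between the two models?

Two months at 20 °C is long enough for a trace of protease, perhaps carried-over papain, to trim haemagglutinin, so your crystals could contain Fab bound to an isolated head even though the grids received intact trimer. That would alter the comparison if the epitope spanned two subunits or needed the stem to hold its shape. Yours lies within one head, beside the receptor-binding site, and that domain folds independently and keeps essentially the same structure when released. The Fab's orientation is set by those local contacts, so it should be preserved too.

I would therefore expect the same footprint and essentially the same binding angle in both models. Crystallization at pH 6.5 is above the range that normally triggers the fusion rearrangement, and glycerol and cooling are unlikely to rearrange an antibody interface.

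Superpose the models on the bound head, then compare the Fab's variable domains. As a rough estimate, the backbones should agree to about 1 Å and the approach angles to within a few degrees. The constant domains may differ more because the Fab elbow is flexible, so leave them out of the angle measurement.

Use the same contact cutoff, such as 4 Å, for both. The core residues should match, while a few peripheral contacts and hydrogen bonds may differ through side-chain uncertainty at 3 Å. For molecular replacement, search with the head and Fab domains separately, which works whichever form crystallizes.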